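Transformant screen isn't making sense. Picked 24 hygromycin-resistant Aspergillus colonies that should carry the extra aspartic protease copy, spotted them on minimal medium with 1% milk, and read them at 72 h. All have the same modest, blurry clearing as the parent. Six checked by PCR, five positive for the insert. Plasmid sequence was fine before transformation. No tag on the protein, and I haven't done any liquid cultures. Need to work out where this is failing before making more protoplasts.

My best bet is that the screen is failing. Aspergillus minimal medium usually starts at pH 6.5 and rises on nitrate, whereas most fungal aspartic proteases prefer pH 3 to 5. You are probably seeing the host's other proteases, so hold off on protoplasts.

Grow the five PCR positives and the parent in duplicate 25 mL cultures, at a million spores per mL and 30 °C, buffered near pH 4.5. Sample at 48 and 72 h and freeze the mycelium. Incubate supernatants with 1% haemoglobin at pH 3.5 for 30 minutes at 37 °C, add an equal volume of 10% TCA, spin, and read at 280 nm against time zero blanks. Run each with and without 10 µM pepstatin A. More pepstatin-sensitive activity per unit biomass than the parent means the construct works.

The next suspect is expression, so match that medium to your promoter. Use maltose for glaA or amyB, avoid glucose for alcA, and use protein without ammonium for the native promoter. With gpdA, glucose is fine.

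If activity is still unchanged, PCR across the whole cassette, since integration can truncate it, and run RT-qPCR on the saved mycelium. No extra transcript from an intact cassette suggests poor integration sites, so screen the other 18. Plenty of transcript points to secretion or processing, so check the signal peptide and propeptide, and compare supernatants by SDS-PAGE.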